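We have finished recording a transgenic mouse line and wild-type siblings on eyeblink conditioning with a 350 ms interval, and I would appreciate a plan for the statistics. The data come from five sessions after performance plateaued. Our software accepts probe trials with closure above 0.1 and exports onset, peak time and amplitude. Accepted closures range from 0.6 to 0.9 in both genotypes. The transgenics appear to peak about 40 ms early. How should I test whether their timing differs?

You can compare latencies directly across all your accepted trials.

A 0.1 threshold causes trouble when it picks up slight, randomly timed lid movements and one group, having learned less, has proportionally more of them. Timing then needs adjusting for trial amplitude. But your smallest accepted closure is 0.6, and both genotypes cover the same range. Those slight movements are not in your data, so they cannot explain the early peaks.

Here is how I would proceed.

1. Take the probe trials from the five plateau sessions and drop any with an unstable baseline, using one rule for both genotypes. Probe trials let you see the whole learned blink without the reflex to the puff.

2. Make sure the software searches far enough beyond 350 ms to capture late peaks. View the latency distributions and a few traces per mouse to catch tracking errors.

3. Fit the ordinary mixed model, first for peak time and then for onset:

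   `latency ~ genotype + factor(session) + (1|mouse) + (1|mouse:session)`

   The random effects are the important part. Trials from one animal and one day are related, and treating them as independent would overstate your precision.

4. Assess consistency by calculating each mouse's coefficient of variation, which is its latency standard deviation over its mean, and comparing those values between genotypes. There is no need to repeat this at a stricter threshold, since any cutoff below 0.6 selects exactly the same trials.

5. Present both latency differences in milliseconds with confidence intervals, and show the individual mouse means. Describe response frequency and amplitude separately, including the range of closures.

If the interval for the peak difference excludes zero, you can read it as a difference in the timing of the learned blink. The onset result will help show whether the whole movement comes earlier or whether it starts on schedule and reaches its peak sooner.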